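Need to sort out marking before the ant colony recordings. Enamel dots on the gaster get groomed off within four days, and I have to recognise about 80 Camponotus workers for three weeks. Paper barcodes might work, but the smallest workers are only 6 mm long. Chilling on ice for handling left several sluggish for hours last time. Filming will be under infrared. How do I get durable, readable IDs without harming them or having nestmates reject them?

I'd use glued paper barcodes, which are well established for Camponotus.

1. Laser print ArUco or AprilTag codes about 1 to 1.5 mm wide on waterproof paper. Carbon toner shows under infrared, whereas many inks vanish. Test readability first, aiming for five pixels per code square.
2. Skip the ice and hold each ant in slit foam. If necessary, use brief carbon dioxide.
3. Fix the tag to the top of the thorax with a speck of gel cyanoacrylate, avoiding joints and spiracles.
4. Let ants recover separately for 20 to 30 minutes so fumes disperse, then return them in small groups.

Trial ten workers, including the smallest, for a week, checking retention, gait and aggression. Use smaller tags or skin adhesive if they struggle. Keep spares and check daily, since simultaneous losses confuse identities.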